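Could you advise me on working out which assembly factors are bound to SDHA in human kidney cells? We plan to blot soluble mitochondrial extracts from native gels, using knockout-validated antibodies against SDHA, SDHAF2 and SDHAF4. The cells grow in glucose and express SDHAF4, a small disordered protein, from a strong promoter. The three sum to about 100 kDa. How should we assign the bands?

Most people would ask about antibody specificity first, but your knockout validation covers that. My concern is that you will be inferring partnership from a single separation. Distinct species can overlap on any one axis, and their signals then merge under the expected name. Spectroscopists meet this in mouse lumbar spinal cord, where a peak conventionally called myo-inositol is probably mostly glycine resonating in nearly the same place.

Overexpressed SDHAF4 can associate with itself, and one such oligomer can overlap SDHA–SDHAF2 at 100 kDa. Three perfectly specific antibodies would then suggest a complex that isn't in that band. SDHAF4 bound to SDHA can instead appear around 150 kDa, probably because it is disordered.

Not every lab finds this pattern, so assign your bands against purified standards on the same gel. Load a dilution series of each protein alone, plus both SDHA pairs and the ternary complex, verified and kept cold. If you later include membrane subunits, spike their standards into the extract, since detergent and lipid can move them. Probe whole lanes, and test whether SDHAF4 co-precipitation with SDHA tracks the upper band across knockout and rescue lines. If your SDHAF4-containing complexes run near 150 kDa, the likeliest reading at 100 kDa is SDHA–SDHAF2, possibly with free SDHA, and SDHAF4 travelling separately.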